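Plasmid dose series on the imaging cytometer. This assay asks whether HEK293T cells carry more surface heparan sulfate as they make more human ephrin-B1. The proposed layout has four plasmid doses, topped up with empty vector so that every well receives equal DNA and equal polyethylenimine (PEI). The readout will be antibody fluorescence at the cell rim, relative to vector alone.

A hasty reading would count any brightness above vector as extra heparan sulfate. PEI lowers surface staining in these cells, and ephrin-B1 gives more signal against that depressed baseline. A dose series cannot distinguish a gain from a protein counteracting PEI.

1. Transfect the whole series with Lipofectamine. In bench experience, it leaves staining at the untreated level, so the zero dose represents normal cells.
2. Keep an untreated well, because vector alone cannot show what delivery does.
3. Stain in PBS with 1% BSA, using 10E4 at 10 μg/mL for 30 minutes at 4 °C, then FITC anti-mouse IgM. Include secondary-only samples to establish background.
4. Measure ephrin-B1 in separate samples, so that a flat series can be interpreted. Expect similar expression with either reagent.
5. Image at least 20,000 viable cells per sample, because dead cells bind antibody nonspecifically.

Expect no ephrin-B1 increase. Plot the Lipofectamine series beside the untreated value, and report a gain only for doses that exceed vector in that series.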